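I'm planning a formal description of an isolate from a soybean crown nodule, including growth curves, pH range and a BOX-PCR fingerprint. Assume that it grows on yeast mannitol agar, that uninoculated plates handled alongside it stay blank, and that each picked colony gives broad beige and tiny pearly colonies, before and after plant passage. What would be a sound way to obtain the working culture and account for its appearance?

Contaminated agar is the obvious suspect, but your blank plates argue against it.

The less obvious issue is that you would be deciding how many kinds exist from how many your method can pull apart. Whatever it leaves joined gets counted once. Analysts face this when they group neurons' responses to find how many features of a task the brain tracks: they tend to find too few, probably in part because related groups blur together.

The resemblance is only one of logic, but your colony may likewise be two things scored as one. You would then publish a composite fingerprint, a pH range spanning both organisms, and a dimorphism that neither possesses.

The forms' persistence can't exclude this. Nodule bacteria can stay together through repeated streaks, probably stuck in clumps, and a plant can return both. Regard yours as a possible mixture and try dispersal, although the evidence for the method is limited. Suspend one colony in buffer with sodium deoxycholate and vortex flat out for five minutes. There is no established concentration, so compare a dilute series with buffer alone and use one that preserves both types. Plate dilutions, keep them for at least a week, and pick several colonies of each appearance. Check that each breeds true, then compare fingerprints as well as 16S sequences, because partners can belong to one species. If the lines are stable and distinct, make a working culture and a description for each.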